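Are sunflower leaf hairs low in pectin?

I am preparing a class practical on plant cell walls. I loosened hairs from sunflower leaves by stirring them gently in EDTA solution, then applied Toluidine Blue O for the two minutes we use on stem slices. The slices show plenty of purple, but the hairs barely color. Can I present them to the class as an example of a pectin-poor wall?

Stain longer before deciding. Stirred Arabidopsis hairs should get about an hour, though vortexed ones color within five minutes, probably because undamaged walls slow dye entry. Your slices have exposed walls, so the comparison could mislead.

Sunflower needs its own timing. Keep portions in 0.01% dye in the dark for 5, 30, 60 and 120 minutes, and use a time when the purple fraction has stopped increasing. Test another portion with Ruthenium Red. Suspect low pectin only if both dyes remain weak, and get chemical confirmation before teaching it.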